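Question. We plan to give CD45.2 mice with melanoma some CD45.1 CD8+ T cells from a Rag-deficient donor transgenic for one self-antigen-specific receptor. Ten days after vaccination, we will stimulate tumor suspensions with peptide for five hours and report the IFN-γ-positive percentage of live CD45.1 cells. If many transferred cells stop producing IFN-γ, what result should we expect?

Model answer. This is a fraction of cells identified by a label in a damaging environment. Such fractions mislead when damage removes the label, as when dying cells lose a reporter virus's fluorescence and are scored as uninfected. In vaccinated tumors, tetramers can similarly miss impaired cells that still make IFN-γ, probably because their receptors are too sparse or weak. A tetramer denominator then exaggerates function.

That error requires identification to depend on receptor binding. Here it depends on CD45.1, an inherited marker that impaired T cells retain, and every donor T cell has the same specificity. Nonproducers therefore stay in the denominator, and the percentage should fall.

Proceed as planned. Gate live CD45.1 cells, subtract the unstimulated background, and report the percentage making IFN-γ.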